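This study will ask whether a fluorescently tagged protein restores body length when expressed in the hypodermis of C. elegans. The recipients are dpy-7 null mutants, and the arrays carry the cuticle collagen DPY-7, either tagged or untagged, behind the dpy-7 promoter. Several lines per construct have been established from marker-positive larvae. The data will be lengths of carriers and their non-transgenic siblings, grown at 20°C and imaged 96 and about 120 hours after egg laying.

A result taken hastily from the 96-hour images could overstate rescue, because carriers may mature ahead of their siblings. Our primary analysis will therefore use the later images, after we confirm that both groups are laying.

We considered whether the promoter could hide a functional protein. That risk arises when dpy-7 or rol-6 drives a Smad, where hypodermal activity may yield no added length. It calls for trying elt-3 first and for testing failed constructs together with pharyngeal drivers, with a local comparison because laboratories disagree on the ranking. Here the product is a cuticle collagen under its own promoter, so the concern does not apply. We will keep the existing driver and analyze each construct alone.

Percentage gain will be computed separately for every line as 100 × (transgenic mean / sibling mean − 1). The untagged lines will verify the promoter in our hands and define attainable rescue. Similar gains in tagged lines will indicate that the fusion supports normal growth, while consistently smaller gains will prompt checks of expression and tag position.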